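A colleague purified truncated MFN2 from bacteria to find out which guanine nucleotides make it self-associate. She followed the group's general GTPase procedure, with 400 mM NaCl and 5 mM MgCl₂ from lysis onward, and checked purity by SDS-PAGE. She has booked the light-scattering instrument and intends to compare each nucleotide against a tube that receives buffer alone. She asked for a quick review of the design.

The weak point is the buffer-only tube, because adding no nucleotide does not mean that none is present. MFN2 prepared this way retains nucleotide from the bacteria, and most of it is already paired. Any assembly caused by GTP would be largely hidden by that background.

She should make a new batch with both more salt and no early magnesium, as it is not known whether either change suffices alone. Lysis, Ni-NTA washing and elution all need 1 M NaCl. Overnight dialysis needs 800 mM NaCl. These stages run at 4 °C in HEPES at pH 7.5, with 2.5 mM β-mercaptoethanol. Magnesium first appears on the sizing column, which is run in 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

Her baseline should then be a monomer of roughly 50 kDa. Because GDP can also sit in a monomer, she should denature a little protein and test for released nucleotide by ion-pair reversed-phase HPLC at 254 nm. Once both checks pass, her comparison can go ahead.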